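An immunologist would naturally assume that mutated B cells in an immunised spleen carry the germinal centre marker GL7. Yet some lose it, probably while becoming plasma cells. Dropping the marker admits mostly unmutated cells, so the solution is to read it alongside a reporter of plasma cell development. When one criterion excludes an unusual class, a second view can recover it.

Exercise.

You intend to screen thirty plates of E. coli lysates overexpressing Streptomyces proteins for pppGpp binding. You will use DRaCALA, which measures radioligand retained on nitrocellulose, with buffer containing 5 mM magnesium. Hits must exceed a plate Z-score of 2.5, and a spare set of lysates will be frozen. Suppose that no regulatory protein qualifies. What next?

Solution. A single score defines a positive here, so true binders with unremarkable scores are lost together. The cutoff corresponds to GL7, and selective binders to the cells lacking it. They are probably masked by GTP-binding proteins that also retain probe, so a real regulator could be written off. Merely lowering the cutoff would admit more noise.

The second view comes from nucleotide chemistry: unlabelled GTP should occupy shared sites while sparing selective ones. Thaw the whole spare set, including every former negative, and screen it with 100 µM GTP. Competition confined to hits could only classify what you already have. Score the new plates on their own, pool wells above 2.5 from either pass, and confirm them with purified proteins. Keep the original hits, because GTP suppresses real targets that bind both nucleotides.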